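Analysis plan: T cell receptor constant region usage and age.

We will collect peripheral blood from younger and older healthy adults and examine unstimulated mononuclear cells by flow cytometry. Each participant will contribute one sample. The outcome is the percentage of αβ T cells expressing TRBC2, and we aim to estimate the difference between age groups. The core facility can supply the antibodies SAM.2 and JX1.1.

Almost every healthy αβ T cell displays either TRBC1 or TRBC2, so a large population showing neither points to failed detection. We will therefore measure both chains in one tube, using conjugated JOVI.1 for TRBC1 and gating live, single CD3+TCRγδ− lymphocytes.

The TRBC2 clones will not be treated as equivalent. With indirect detection, SAM.2 can read anywhere from slightly to tens of points below JX1.1. As this may not hold in every laboratory, we will pilot both on several donors, checking secondary specificity and interference with JOVI.1.

Acceptance will require two distinct clusters, roughly 1–2% double positives, at most about 3% double negatives, and TRBC2+ and TRBC1-negative percentages within a few points. One accepted clone will serve both groups. The denominator will be all αβ T cells, since restricting it to single positives does not eliminate undercounting.

If neither passes, we will report the TRBC1-negative percentage as inferred, solely for healthy samples with two clean peaks. Any extension to patients will require validated dual staining, because tumors can lack both chains and TRBC1 alone can produce false dim subsets without cancer.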